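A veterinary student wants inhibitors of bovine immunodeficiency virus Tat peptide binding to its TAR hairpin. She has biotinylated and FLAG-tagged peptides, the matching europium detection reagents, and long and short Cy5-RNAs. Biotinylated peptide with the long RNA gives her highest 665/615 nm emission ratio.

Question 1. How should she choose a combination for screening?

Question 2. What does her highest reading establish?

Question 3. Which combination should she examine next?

Answer 1. Choose one whose ratio falls toward background with binding-site mutants of either partner and with unlabeled wild-type competitors, but resists mutant competitors.

Answer 2. It establishes only that the labels are close together. Streptavidin on either partner, or extra RNA, can support bright nonspecific signal that hides inhibitors.

Answer 3. She should try FLAG-peptide, europium anti-FLAG and the short RNA, which may be dimmer but easier to displace. That expectation rests on HIV-1 Tat-TAR alone, so her bovine virus pair must pass the same controls.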